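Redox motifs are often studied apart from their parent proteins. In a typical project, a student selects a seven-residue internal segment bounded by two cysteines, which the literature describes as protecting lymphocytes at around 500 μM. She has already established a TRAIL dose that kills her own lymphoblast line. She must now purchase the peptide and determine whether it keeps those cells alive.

Order the peptide N-acetylated and C-amidated, and verify its ends against both the certificate and the published methods. Submitting the sequence alone normally yields free termini, which can make a protective peptide with terminal cysteines severely harmful at high doses. This warning rests on limited evidence, but assume that uncapped material will injure cells until you have tested it. Before introducing TRAIL, expose the line to peptide alone at about 10 to 600 μM under the planned conditions. Study protection only where viability remains near or above 90% of the untreated value.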